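Read hastily, malaria cysts in a mosquito's gut promise an infectious mosquito. In the heat, however, most established infections can fail to reach the salivary glands, possibly because cysts are cleared or never burst. Counting any intermediate stage credits as successes those that fail afterwards.

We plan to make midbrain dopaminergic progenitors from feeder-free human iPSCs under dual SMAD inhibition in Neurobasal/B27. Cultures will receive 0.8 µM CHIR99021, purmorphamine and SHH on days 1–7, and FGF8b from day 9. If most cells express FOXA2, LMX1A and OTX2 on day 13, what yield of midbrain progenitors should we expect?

These stains, like gut cysts, register a stage short of the goal and miss later failures. The counterpart of gland infection is EN1 co-expression, so the yield may fall well below what they suggest. In this system, continued purmorphamine can markedly increase EN1-positive cells while those three percentages stay flat. The mechanism is unknown and the evidence limited.

1. Keep 2 µM purmorphamine and 100 ng/mL SHH from day 1 until patterning ends, preferably on day 16.
2. Report EN1/LMX1A double-positive cells among all nuclei, confirming FOXA2 and OTX2.
3. Settle the duration by comparing early purmorphamine withdrawal in at least three differentiations, with everything else fixed.
4. If EN1 is low, review withdrawal day alongside WNT and FGF8 settings.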